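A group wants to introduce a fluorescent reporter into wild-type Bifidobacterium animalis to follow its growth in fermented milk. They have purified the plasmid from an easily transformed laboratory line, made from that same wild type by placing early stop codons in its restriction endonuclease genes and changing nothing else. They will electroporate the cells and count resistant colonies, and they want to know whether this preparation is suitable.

Each colony requires a plasmid to enter, escape cutting, and replicate. With entry and replication unchanged, yield therefore follows survival. Survival depends on how the donor's methyl marks fit the recipient's restriction enzymes. Marks from another strain, even within the species, can fit so badly that unmethylated plasmid from dam⁻ dcm⁻ E. coli does better.

Here, the donor is the recipient with only its endonucleases disabled. Its methyltransferase and specificity genes remain, so the plasmid carries the recipient's own protective pattern. Use the preparation as planned, starting with 250 ng per 100 µL of cells.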